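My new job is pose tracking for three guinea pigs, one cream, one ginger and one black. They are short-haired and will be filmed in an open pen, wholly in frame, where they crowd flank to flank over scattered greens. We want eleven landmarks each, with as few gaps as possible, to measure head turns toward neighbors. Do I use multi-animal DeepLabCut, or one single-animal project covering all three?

Fur hiding the ears and neck would be anyone's first worry with guinea pigs, but these have short coats.

I'm more concerned that the subjects will be packed together when I need to read them. Finding a point is only the start for a tracker that must also attach it to a body and match that body to the previous frame. With neighbors touching, those later decisions probably fail and take good detections with them.

Here, a head turned into a neighbor's flank might disappear while a head turned away survives. I could end up reporting avoidance that the software had created. Multi-animal mode does drop points among crowded mice, and heavier labeling scarcely changes that. Whether guinea pigs fare as badly is something I'll have to test.

I lean toward the second option. In mice that look different and stay visible, giving each individual its own parts in a single-animal project can recover more correct points in contact. I'll set `multianimal=False` and create 33 parts along the lines of `ginger_nose`, with no links between animals. Labels will go in about 200 frames at a time, with plenty of feeding scrums, until held-out accuracy levels out.

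Then I'll train a multi-animal model on identical annotations, and keep whichever gets more of my hand-labeled points right in unseen crowded scenes, treating every missing point as a miss.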